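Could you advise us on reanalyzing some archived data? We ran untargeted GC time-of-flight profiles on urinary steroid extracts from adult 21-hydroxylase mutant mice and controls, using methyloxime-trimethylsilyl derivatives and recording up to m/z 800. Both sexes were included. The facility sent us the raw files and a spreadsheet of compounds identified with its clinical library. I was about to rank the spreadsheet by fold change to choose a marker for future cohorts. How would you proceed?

Go back to the raw files first, because your best marker may never have reached that spreadsheet. Adult mice lack adrenal CYP17A1, so the block raises progesterone, which they then hydroxylate well beyond what a clinical library anticipates.

Reprocess with all unidentified peaks retained, and contrast the genotypes separately for males and females. In both, you are looking for a triply hydroxylated tetrahydroprogesterone, C21H34O5. The extra groups probably occupy positions 6, 11 and 16.

Extract traces at m/z 683, 652 and 562. These are the predicted molecular ion and fragments for a derivative with one methyloxime and four trimethylsilyl groups. Examine the entire spectrum and retention index of each mutant-enriched hit. Recheck anything labeled tetrahydrocortisol, which has the same formula.

Keep tetrahydrocorticosterone as secondary evidence in females. A blank in males tells you nothing, since controls will be blank too.

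Take your quantifier and qualifier from the recorded spectrum, and report a provisional identity with semiquantitative values unless you obtain a standard. Evidence across strains and ages is lacking, so test cutoffs for each sex in your next genotyped cohort, alongside plasma progesterone.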